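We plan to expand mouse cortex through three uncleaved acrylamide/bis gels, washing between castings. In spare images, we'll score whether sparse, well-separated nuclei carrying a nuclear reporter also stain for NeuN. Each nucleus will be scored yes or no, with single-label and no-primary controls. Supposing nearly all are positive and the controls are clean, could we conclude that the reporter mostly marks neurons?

Best answer: Casting one network within another does invite unintended bonding, because leftover reactive groups can join the later polymerization. With bis gels, dangling vinyl groups provide the connection, probably making expansion smaller or less even. That matters when the answer rests on distances or the shapes of thin processes.

Your gels may well bond, but you are asking whether two labels occupy the same large, isolated object. A nucleus that expands a little less, or lopsidedly, still contains both. So yes, that result would support mostly neuronal labelling among the cells sampled. Run the castings as planned and report the double-positive fraction for each animal.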